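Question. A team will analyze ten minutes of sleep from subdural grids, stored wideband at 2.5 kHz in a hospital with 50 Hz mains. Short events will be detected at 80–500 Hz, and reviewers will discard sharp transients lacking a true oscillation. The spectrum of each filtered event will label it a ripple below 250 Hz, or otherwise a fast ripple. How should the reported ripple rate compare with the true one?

Model answer. Spikes that ring in the filter are the familiar source of false ripples, but the reviewers will remove those. What remains is that events are classified after part of their spectrum has been thrown away. The shorter an oscillation, the wider its spectrum, so its flank can enter a passband that excludes its summit. The highest surviving point is then mistaken for its frequency.

On these grids, strong gamma bursts will enter in this way, and the reviewers will keep them as real oscillations. They will be labeled ripples, so the reported rate will be too high. The share varies with patient and detector, but it can be about a fifth of accepted events, inflating the ripple count by roughly 30%.

An event found at 80–500 Hz need not have its frequency in that range. The team should keep the filtered trace for timing and compute a Stockwell transform on one unfiltered second centered on each event. At the envelope maximum, they should seek a distinct peak between 60 and 500 Hz. Each channel then gets three rates: gamma below 80 Hz, ripples from 80 to under 250 Hz, and fast ripples at 250–500 Hz.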